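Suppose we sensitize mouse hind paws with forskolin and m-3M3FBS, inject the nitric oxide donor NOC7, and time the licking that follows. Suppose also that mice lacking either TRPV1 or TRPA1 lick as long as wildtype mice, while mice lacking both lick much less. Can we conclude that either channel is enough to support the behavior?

A knockout's deficit combines the deleted channel's contribution with anything lost alongside it. That second term matters in unsensitized mouse sensory cultures, where TRPV1 deletion nearly erases TRPA1 responses to the donor SNAP that acute blockade mostly preserves. Labs using different agonists disagree, so such deficits need checking with a blocker.

Here, however, neither single knockout has a deficit to misassign. Licking survives without TRPV1 and falls when TRPA1 also goes, so TRPA1 sustains it. The same argument holds in reverse. Conclude that either channel suffices in these sensitized paws.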